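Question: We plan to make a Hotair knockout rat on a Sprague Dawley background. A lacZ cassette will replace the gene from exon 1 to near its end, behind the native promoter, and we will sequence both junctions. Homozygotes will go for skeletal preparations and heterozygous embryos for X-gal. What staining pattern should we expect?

Best answer: You are asking one edit to erase a gene and to preserve its expression pattern. Those aims can conflict, because the transcribed region may itself contain signals needed for expression.

In mice, a near-complete Hotair replacement like yours transforms tail vertebrae yet fails as a reporter, whereas one starting in exon 2 correctly stains the tail bud and genital tubercle. Lost regulatory or splicing elements may be responsible, though that is untested. Exon 1 replacements generally work at other genes, so for rats this is only a suspicion, but you could get blank embryos and wrongly infer a species difference.

For reporting, keep exon 1 and the first intron, and build the full deletion separately if you need a sure null. Validate either by staining about five heterozygotes, at the equivalent of mouse day 12.5, beside wild types and a proven lacZ line. If the control stains and in situ hybridization finds the RNA in wild types, blank heterozygotes point to the allele.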